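You could easily blame a slow enzyme assay on blood containing little oxidised glutathione. Yet extracting the sample with dichloromethane, to remove a protective reagent, itself lowers the reading, probably because dissolved solvent inhibits the enzyme.

A negative PCR on a sheep's nasal swab can mislead you too. Diluting the extract tenfold may reveal a mycoplasma, because relief from inhibition outweighs the loss of target. Both readings reflect how well detection works as much as how much is there.

Keep them in mind for your mussels.

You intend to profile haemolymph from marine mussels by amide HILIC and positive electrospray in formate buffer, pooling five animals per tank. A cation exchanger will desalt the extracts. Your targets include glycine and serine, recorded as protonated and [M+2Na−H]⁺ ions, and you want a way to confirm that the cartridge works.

Here too, one treatment changes both an ingredient of the signal and the efficiency of detecting it. Sodium builds adducts but hinders the spray, so desalting resembles diluting the swab extract. Judging by adduct size could make you reject a good cartridge.

In plasma, removing over 90% of the sodium can raise these adducts for polar amino acids eluting after it, probably by relieving suppression. Only the earliest, least polar ones decline. For haemolymph this is just a suspicion. Judge removal by the sodium formate cluster at m/z 226.95. Then infuse labelled glycine and serine after the column while injecting desalted extract, untreated extract and solvent. If suppression has eased, desalted traces should lie nearer the solvent trace at those retention times.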